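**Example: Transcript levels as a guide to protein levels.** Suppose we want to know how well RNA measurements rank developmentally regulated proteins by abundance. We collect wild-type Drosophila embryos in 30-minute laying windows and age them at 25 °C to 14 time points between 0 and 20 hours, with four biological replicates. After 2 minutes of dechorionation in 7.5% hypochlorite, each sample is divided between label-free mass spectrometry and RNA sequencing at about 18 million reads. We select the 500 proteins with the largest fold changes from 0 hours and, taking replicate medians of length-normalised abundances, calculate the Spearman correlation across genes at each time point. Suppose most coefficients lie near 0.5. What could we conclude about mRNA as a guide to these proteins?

I first wonder whether the handling changes what is measured. Hypochlorite does more than strip the chorion, since it oxidises proteins and damages RNA wherever it reaches them. However, the vitelline membrane and its waxy coat shield the embryo, so a two-minute treatment followed by rinsing should leave the interior intact. It is also too brief for much of a stress response. The laying window blurs age by only half an hour, and splitting each sample gives both assays the same mixture of stages. None of this should reorder hundreds of genes.

Could random error be hiding a much tighter relationship? To pull a true correlation of 0.9 down to 0.5, noise would have to make up roughly 45% of the variance across genes in both assays. These abundances probably span orders of magnitude, whereas replicate scatter is usually well under twofold. With 18 million reads and medians of four replicates, I expect only modest attenuation. Selecting large fold changes will bring in some proteins near the detection limit at certain stages, but they should still rank near the bottom.

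I also consider that peptides differ in digestion and ionisation, which neither length normalisation nor replication fully corrects. That probably lowers the coefficient somewhat, but averaging over several peptides generally preserves large abundance differences. Meanwhile, maternal protein stores, translation rates and protein lifetimes give ample biological reason for disagreement.

I would conclude that mRNA is a moderately informative guide to the abundance ranking of these 500 proteins at most sampled stages. Abundant transcripts tend to accompany abundant proteins, but many individual genes will be substantially misranked, so RNA cannot replace protein measurement. That conclusion applies across genes within this selected set. It does not tell me how well a given transcript tracks its own protein over time, or which mechanism causes the mismatch.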